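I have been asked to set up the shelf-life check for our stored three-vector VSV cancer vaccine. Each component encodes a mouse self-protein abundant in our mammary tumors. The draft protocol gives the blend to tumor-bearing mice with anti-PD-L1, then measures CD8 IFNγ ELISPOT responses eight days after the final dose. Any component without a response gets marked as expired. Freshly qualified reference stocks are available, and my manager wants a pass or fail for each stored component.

These are self-antigens, each delivered at a third of the dose, yet the readout is timed for the antiviral peak. CD8 responses to such antigens can keep building from day 10 to day 30 after VSV dosing. A perfectly good component could give nothing on day 8, and I would throw it away.

I'll base the verdict on a harvest about 30 days after the last dose, keeping day 10 for kinetics only. Stored and reference blends go in at the same nominal dose per vector. Both dates need antibody-only mice and an irrelevant-antigen vector group matched for total dose and antibody. I'll allocate harvests now, treat early enough for controls to survive, and log deaths.

For each peptide, I'll subtract unstimulated spots, multiply by 10^6, and divide by CD8 cells plated, then compare with that day's controls and reference. Anything negative gets retested alone at full dose.

Support for the slow rise is narrow, so the reference must show whether our antigens follow it. If the reference is also blank, I cannot blame storage.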